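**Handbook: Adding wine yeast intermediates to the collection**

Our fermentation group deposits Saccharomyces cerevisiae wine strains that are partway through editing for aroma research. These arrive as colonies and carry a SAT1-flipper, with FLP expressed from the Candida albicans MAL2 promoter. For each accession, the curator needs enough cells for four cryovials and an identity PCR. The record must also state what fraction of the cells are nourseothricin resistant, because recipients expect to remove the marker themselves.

1. **Raise all material for these accessions on selective agar.** This cassette supports growth on nourseothricin plates but only poor growth in broth with the drug. Never reject a deposit because a selective tube stays thin. The observation is qualitative and comes from W303, so compare a spare tube with a plate if you need to know how a wine strain behaves.

2. **Streak the deposit beside its unmodified parent on YPD with 10 or 75 µg/mL nourseothricin.** Adopt a concentration at which only the deposit grows well. The customary natMX dose of 100 µg/mL cannot be assumed to work. Colonies usually take two to three days at 28–30 °C.

3. **Spread one colony into patches of about 2 × 2 cm on new selective plates.** Allow a day or two, adjusting as needed. Adding patches increases the harvest without lifting selection.

4. **Harvest by scraping.** Suspend cells in 15% glycerol for storage at −80 °C, and in water for DNA extraction. This removes any need for a starter culture.

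5. **Keep any essential liquid step short, and use plain YPD.** Label that material as potentially mixed. The promoter is leaky in S. cerevisiae, so FLP can remove the marker even in glucose.

6. **Run PCR at both junctions and across the locus.** Junction bands show only that some cells have the cassette. A shorter product from the flanking primers reveals excision.

7. **Record the resistant fraction.** Plate equal volumes of one dilution with and without drug. Retention equals the selective colony count divided by the plain YPD count.

8. **Send instructions with each vial.** Recipients should revive it on selective agar to maintain the cassette. To remove it, they should grow cells overnight at 28 °C in YP-maltose without drug, then for three days on YP-maltose plates. Streaks on YPD with and without 10 µg/mL nourseothricin identify sensitive isolates for PCR confirmation.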